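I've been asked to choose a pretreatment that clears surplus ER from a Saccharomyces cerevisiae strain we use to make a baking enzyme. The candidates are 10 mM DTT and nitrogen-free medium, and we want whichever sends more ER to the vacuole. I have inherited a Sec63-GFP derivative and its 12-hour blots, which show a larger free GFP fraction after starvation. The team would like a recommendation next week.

What does that band actually require? The ER has to arrive in the vacuole, and then the reporter has to be digested. DTT can block vacuolar proteolysis at about this dose, so reporter that has arrived may still run at full length. The blots could have the candidates backwards.

Counting autophagosomes would shortchange DTT too. In this species it produces ER whorls that enter the vacuole directly, without core Atg proteins. I therefore shouldn't demand that its signal vanish in atg7Δ either.

I need to see the delivery itself, and GFP fluoresces whether cut or intact. I'll add a red vacuole lumen marker and image untreated, DTT-treated and starved cells at 12 hours with identical settings. After subtracting background, I'll divide vacuolar GFP by whole-cell GFP and take away the untreated value.

That ratio hasn't been validated, and vacuolar pH affects it, so I'll check a close result by electron microscopy. My recommendation will follow delivery at this dose and time, whichever candidate wins. I'll list processing separately, since delivered ER may remain undigested.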